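Endosomes carrying the enzyme IRAP can nearly vanish from dendritic cells when Sec22b is knocked down to block a different delivery route. Since IRAP itself aids antigen presentation, the targeted route may receive too much credit, although this is unproven.

Similarly, the S94A mutation separates the gene regulator YAP from its partner TEAD, but also loosens its association with SRF. Responses needing SRF then seem to need TEAD. Both interventions reach further than intended.

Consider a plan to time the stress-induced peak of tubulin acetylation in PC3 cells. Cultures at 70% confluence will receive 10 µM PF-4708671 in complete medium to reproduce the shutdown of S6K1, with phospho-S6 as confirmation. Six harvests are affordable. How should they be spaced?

Catalysis is the intended target here, like the delivery route or TEAD binding. The counterpart of IRAP or SRF may be dephosphorylated S6K1, proposed to support acetylation without catalysis. Whatever the mechanism, acetylation declines with time in drug-treated PC3 cells. No spacing will catch a peak, and the decline could be mistaken for the stress response.

The treatments are different: stress lowers both S6K1 activity and Thr389 phosphorylation, while PF-4708671 lowers the first and raises the second. Spend the harvests on a real stress, initially perhaps at 0, 0.5, 1, 2, 3 and 6 hours, with matched controls. Blot phospho-Thr389, phospho-S6 and acetylated tubulin against their totals, and check that both phosphorylation signals drop as acetylation climbs.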